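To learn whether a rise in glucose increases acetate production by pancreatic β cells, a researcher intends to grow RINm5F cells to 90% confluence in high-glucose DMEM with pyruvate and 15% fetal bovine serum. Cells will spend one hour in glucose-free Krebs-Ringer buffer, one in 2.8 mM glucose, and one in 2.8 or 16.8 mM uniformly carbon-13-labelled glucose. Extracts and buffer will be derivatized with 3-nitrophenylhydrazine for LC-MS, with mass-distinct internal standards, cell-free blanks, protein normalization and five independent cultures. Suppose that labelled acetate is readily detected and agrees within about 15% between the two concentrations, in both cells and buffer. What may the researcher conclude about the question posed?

Labelled acetate above the blanks shows that these cells make acetate from glucose. Similar amounts at the two concentrations are informative about β cells, however, only if the cells can sense the difference.

Normal β cells do so through glucokinase, which is half-saturated at roughly 8 mM glucose, so glycolysis rises severalfold between 2.8 and 16.8 mM. RINm5F cells have little glucokinase and rely largely on high-affinity hexokinase. Their glucose use is already near its ceiling at 2.8 mM, and their insulin secretion responds poorly to glucose. A flat acetate result is therefore expected whether or not normal β cells increase production. Internal standards and replication cannot supply the missing metabolic response.

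The researcher may conclude only that RINm5F cells produce similar amounts of glucose-derived acetate at both concentrations. Whether a rise in glucose increases acetate production in β cells remains unanswered, and needs repeating in islets or a responsive line such as INS-1 832/13, with glucose-stimulated insulin secretion confirmed in parallel.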